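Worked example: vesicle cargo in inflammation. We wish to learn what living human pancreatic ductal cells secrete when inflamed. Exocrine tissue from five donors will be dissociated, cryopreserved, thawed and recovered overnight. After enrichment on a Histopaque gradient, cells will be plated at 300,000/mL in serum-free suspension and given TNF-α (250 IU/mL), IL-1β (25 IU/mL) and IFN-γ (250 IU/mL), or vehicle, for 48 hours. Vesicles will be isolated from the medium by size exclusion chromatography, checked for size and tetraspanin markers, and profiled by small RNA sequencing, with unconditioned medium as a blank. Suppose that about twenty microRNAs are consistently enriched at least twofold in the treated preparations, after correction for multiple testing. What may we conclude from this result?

The main question is whether the enrichment could come from dying cells, since apoptotic vesicles can carry tetraspanins and overlap in size with secreted ones. Thawing and serum-free suspension will cause some death, but both arms share those stresses, and overnight recovery followed by the gradient removes much of the initial damage. A false difference would need substantial extra death caused by the cytokines.

As a rough illustration, if an extra 5% of cells died, each would have to release about twenty times a living cell's output of a microRNA to double it. That is possible for individual species, but is a less likely explanation for the whole set. This cytokine mixture is known for harming beta cells, whereas ductal cells are comparatively resistant, and these moderate doses for 48 hours should chiefly provoke inflammatory signalling. Viability and caspase measurements at harvest would be a simple confirmation.

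Size exclusion can also recover some non-vesicular RNA carriers. However, serum-free medium removes their main outside source, and the blank covers reagent background. This matters chiefly for claiming that a particular microRNA lies inside vesicles, which would require an RNase protection test.

The reasonable conclusion is that inflammatory cytokines reproducibly change the microRNA profile of vesicles released by these ductal-enriched cultures, most likely through the response of living cells. The twenty microRNAs are sound candidates for inflammation-associated cargo. Their enrichment is relative, and does not by itself establish more copies per vesicle, selective packaging or an effect on recipient cells.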